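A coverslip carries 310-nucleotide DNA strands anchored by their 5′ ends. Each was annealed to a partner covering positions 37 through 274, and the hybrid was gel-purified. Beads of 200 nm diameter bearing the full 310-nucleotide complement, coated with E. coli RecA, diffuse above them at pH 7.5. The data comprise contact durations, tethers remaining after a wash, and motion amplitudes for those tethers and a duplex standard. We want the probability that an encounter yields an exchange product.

Short anchored targets react poorly when paired to their ends. These already expose 36 complementary nucleotides on each side, so ordinary counting applies without redesign.

Free diffusion produces brief visits, so let N count contacts exceeding 200 ms. If each survives washing with probability p, we expect S = Np stable tethers, and S/N estimates p. Only D of those tethers move like the duplex standard, giving a product fraction of D/S. Multiplying the two stages gives (S/N) × (D/S) = D/N, the estimated probability of a product per encounter.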